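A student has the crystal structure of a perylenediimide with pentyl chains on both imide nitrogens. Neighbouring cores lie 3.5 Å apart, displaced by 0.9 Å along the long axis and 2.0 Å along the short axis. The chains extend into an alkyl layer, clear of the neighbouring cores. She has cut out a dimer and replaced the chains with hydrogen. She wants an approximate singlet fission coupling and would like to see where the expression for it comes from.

The coupling arises where the orbitals of two molecules meet, so the model must retain the atoms in that region. Side chains belong there when they lie over the partner's π core, typically at long-axis slips near 3 Å with little short-axis slip. They can then alter the coupling up to about twofold, and at least ethyl must be kept. Her chains are clear of the cores, so she can proceed with hydrogen caps.

1. Compute each monomer's ground, excited singlet, triplet, cation and anion states. CASSCF(8,8) is a workable starting level.

2. At the crystal slips and spacing, form antisymmetrised products of these states. They give two local singlet excitations, two charge-transfer configurations and a triplet pair with overall singlet spin.

3. Take the sum and difference of the local excitations to obtain the two excitons. Keep both, since the dark one may couple much more strongly.

4. Mix both charge-transfer configurations into the excitons and, separately, into the triplet pair. Direct conversion is a weak two-electron process, whereas charge transfer connects the states through one-electron steps. This mixing typically raises the coupling about tenfold, so it matters most here.

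5. For each normalised initial singlet i and final triplet pair f, evaluate the Hamiltonian elements H_ii, H_ff and H_if and the overlap S_if.

6. Remove the effect of that overlap. Shifting the energy zero by a constant c adds cS_if to H_if, so H_if alone cannot be a physical coupling. Subtracting S_if times the mean state energy cancels the shift. Symmetric orthogonalisation supplies this subtraction along with a normalising denominator:

   V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²).

She evaluates V for both excitons and reports the magnitudes as approximate couplings. Her dimer serves that purpose as built.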